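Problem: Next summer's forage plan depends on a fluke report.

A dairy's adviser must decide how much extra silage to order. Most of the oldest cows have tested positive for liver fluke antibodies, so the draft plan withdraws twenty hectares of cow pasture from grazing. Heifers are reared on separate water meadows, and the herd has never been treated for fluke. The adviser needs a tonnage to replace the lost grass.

Establish whether adults are catching fluke before withdrawing their pasture. Untreated heifer infections can apparently leave many cows seropositive for years, so the extra silage may be unnecessary.

Plot numerical ELISA values against age and add coproantigen tests or egg counts. Falling, modest values with few eggs suggest persistence. Consistently high values with strong faecal results suggest reinfection. These patterns rest on limited evidence, so retest initially seronegative cows at housing after they have grazed only that pasture. Keep the order provisional, and if only heifers acquire infection, direct control at their meadows.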